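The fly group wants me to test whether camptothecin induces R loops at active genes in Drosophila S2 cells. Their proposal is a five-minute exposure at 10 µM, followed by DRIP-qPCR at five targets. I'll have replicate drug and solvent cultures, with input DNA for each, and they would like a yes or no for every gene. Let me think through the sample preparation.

DRIP signal comes from whatever hybrids remain after lysis and extraction, so the harvest shapes the answer. In human cultures, lysing right after this exposure masks temporary gains and blunts persistent ones at selected sites. I should check for that in fly cells before telling anyone “no.”

I'll split both drug and solvent replicates. Half get lysed immediately, and half get a PBS wash and 15 drug-free minutes at their normal growth temperature. I'll include a spike-in, a negative locus and RNase H controls. Potassium/SDS precipitation will tell me whether cleavage complexes have fallen to about baseline. If they haven't, I'll try the shortest wait that gets them there.

A better signal after waiting wouldn't identify the cause, and might include hybrids made during washout. It would still settle my protocol. Should both harvests show nothing, I'll recheck the drug and targets. Should immediate lysis match or beat recovery for every gain, I'll use it at these genes. If waiting reproducibly improves any RNase H-sensitive gain, the wait stays in.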